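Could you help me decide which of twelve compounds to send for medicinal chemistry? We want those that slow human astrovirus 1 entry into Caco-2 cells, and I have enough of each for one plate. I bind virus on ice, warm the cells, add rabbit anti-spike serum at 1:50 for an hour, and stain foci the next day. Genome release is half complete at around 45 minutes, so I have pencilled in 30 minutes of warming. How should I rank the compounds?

Settle the warming time before spending any compound. Although uptake precedes genome release, this virus can take about two hours to become half resistant to polyclonal serum. At 30 minutes your controls may have so few foci that the ranking would be mostly noise.

1. Run vehicle alone, adding your serum after 0, 30, 60, 120, 180 and 240 minutes. Hold its dilution, exposure time and temperature constant, and go longer if counts are still climbing.
2. Confirm that time zero gives almost no foci. Otherwise, suspect weak neutralization or premature warming.
3. Divide foci with serum by foci without it, and interpolate the time at which this fraction reaches 0.5.
4. Test every compound at that time, each with its own serum-free wells. Rank by the drop in that fraction relative to vehicle.
5. Confirm the leaders in an antibody-free assay, comparing fold delays.

If the pilot is impossible, warm for two hours. That estimate rests on limited evidence, so check that your vehicle fraction lands near one half.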